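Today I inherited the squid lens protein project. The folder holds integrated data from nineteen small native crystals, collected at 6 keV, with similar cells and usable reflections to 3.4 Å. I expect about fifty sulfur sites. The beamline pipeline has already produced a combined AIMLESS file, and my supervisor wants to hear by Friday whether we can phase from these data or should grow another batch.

A quick verdict from that file could condemn perfectly good crystals. I am chasing differences of about 1%, which leftover scaling errors can hide however often each reflection was measured. So I will first put all nineteen unmerged sets through phenix.scale_and_merge, Friedel mates separate, for its local scaling and anomalous weighting. The advantage is thinly documented, so I will run SHELXC and SHELXD on both files. Only if the new merge is also weak will I request more crystals, aiming for multiplicity in the hundreds and I/σ well over 100.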